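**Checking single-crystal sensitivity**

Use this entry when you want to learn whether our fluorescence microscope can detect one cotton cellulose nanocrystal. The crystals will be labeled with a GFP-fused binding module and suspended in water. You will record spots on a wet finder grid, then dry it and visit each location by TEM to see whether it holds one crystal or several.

Each observation combines two pictures, with a drying step between them. Across that step, GFP-labeled bacterial cellulose crystals deposited from water move and are prone to clumping. Depositing them in 1% gelatin allows matching. Similar behavior in cotton is plausible, but needs confirming before you call any spot single.

1. Mix labeled crystals at 0.002 mg/mL with 2% food-grade gelatin, 1:1 by mass. Dilute another portion equally with water, to show whether gelatin helps.
2. Keep both at 45 °C for 15 minutes and cool to room temperature, so that heating cannot explain a difference.
3. Load 5 µL of each onto identical finder grids, allow 2 minutes for settling, and blot.
4. Record about 20 spots per grid inside the openings, because the bars give background. Do this before drying, which strongly dims the labeled bacterial crystals.
5. Dry, then count the spots found in place and unclumped by TEM. This is the decisive step, as displaced crystals cannot confirm what produced a signal.
6. Run the sensitivity test in gelatin if it gives more matches and enough contrast to distinguish singles from bundles. If water matches just as reliably, keep water.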